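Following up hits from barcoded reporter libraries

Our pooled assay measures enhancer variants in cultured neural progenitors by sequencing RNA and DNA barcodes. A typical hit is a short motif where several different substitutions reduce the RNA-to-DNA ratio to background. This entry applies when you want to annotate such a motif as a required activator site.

1. Delete the motif with its neighborhood, using two endpoints, and include wild type. Every substitution might disable the enhancer through the same local disruption. Internal deletions also change spacing.
2. If deletions also lower activity, record support for activation.
3. Otherwise, invert 50–80 bp with and without the substitution. Activity in both supports disruption, whose frequency is unknown.
4. Before rejecting activation, especially without rescue, mutate neighbors alone and with the substitution. Increased or restored activity suggests that deletion concealed an activator by also removing a repressor.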